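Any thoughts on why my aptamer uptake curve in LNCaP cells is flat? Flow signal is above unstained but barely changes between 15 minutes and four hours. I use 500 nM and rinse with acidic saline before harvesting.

My best bet is that surface or nonspecific binding is masking uptake. At 500 nM, oligonucleotides stick appreciably to cells, especially dead ones, and acid may not remove them because low pH makes proteins more positively charged.

These are the causes I'd consider, in order:

- Background dominates. Try 25, 100 and 250 nM with 0.1 mg/mL tRNA or salmon sperm DNA, and gate with a viability dye. Replace the acid with trypsin and a nuclease that digests your aptamer's chemistry. LNCaP cells detach easily, so use poly-D-lysine and do the later washes in tubes.
- Uptake plateaus early. Rapid internalization and recycling could level off by 15 minutes, so add earlier points.
- Signal is lost as it accumulates. FAM and FITC dim in acidic endosomes, so switch to Alexa Fluor 647 if you use either. Serum can also degrade unprotected aptamers, so check four-hour medium on a denaturing gel and go serum-free if needed.
- The aptamer isn't binding its target. Refold it using its established protocol, including magnesium, and confirm target expression with an antibody.

The quickest test is to compare aptamer and a scrambled control with the same dye at 100 nM, at 4°C and 37°C, for 5, 15, 60 and 240 minutes. Read stripped and unstripped samples, keeping them cold after harvest and comparing live-cell medians. Being above unstained doesn't establish specific binding.

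High signal after stripping at 4°C means the strip is failing. Matching aptamer and scrambled signals suggest nonspecific binding or an inactive aptamer. A specific, strip-resistant signal that appears only at 37°C and levels off early means uptake is real and simply fast. If your target is PSMA, PC-3 cells make a useful negative control.

If stripping never works cleanly, use confocal imaging with a membrane stain to check for internal puncta.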